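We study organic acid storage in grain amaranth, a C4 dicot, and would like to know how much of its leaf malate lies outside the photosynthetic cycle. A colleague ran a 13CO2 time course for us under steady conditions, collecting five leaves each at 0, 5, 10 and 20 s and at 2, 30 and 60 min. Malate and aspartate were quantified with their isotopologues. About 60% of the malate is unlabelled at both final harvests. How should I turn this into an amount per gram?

Multiplying total malate by 0.60 gives a minimum. Some malate outside the cycle can pick up label over minutes, so the labelled 40% is the most that could be photosynthetic, even though your last harvests agree.

Use the twenty leaves collected from 0 to 20 s as separate points. Regress the percentage of unlabelled malate on the percentage of unlabelled aspartate, and obtain the intercept, a, with its confidence interval. Aspartate shares a precursor with malate and is normally almost all active, so extrapolating to zero unlabelled aspartate approximates a fully labelled cycle. The active percentage is 100 − a, and the amount you want is total malate per gram × a/100. This includes both inert and slowly labelled material.

The approach comes from grasses, where the evidence is already mixed, so treat amaranth as a test. Check that unlabelled aspartate falls in one phase to below roughly 10–20% by 2 min. Inactive aspartate would shrink your answer, whereas slower turnover of active malate would inflate it. Finally, compare a with 60, since the adjustment could be modest.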